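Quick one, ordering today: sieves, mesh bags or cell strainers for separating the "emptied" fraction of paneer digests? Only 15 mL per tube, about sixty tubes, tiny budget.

Order nylon mesh, either as bags to cut up or as a sheet, with a stated opening of 1 or 2 mm. I'd take 2 mm as the usual cutoff for emptying, or 1 mm if your paneer starts finely minced. One square metre gives a hundred 10 cm squares, enough for sixty tubes plus practice runs.

Use each square flat over a small cup or pushed into a funnel, since closed bags trap liquid and fines in their folds. Wet the mesh, pour on the whole digest, rinse with two 5 mL portions of enzyme-free gastric fluid and drain for one minute without squeezing. Strain while the digest is warm, because chilled paneer fat firms up and sticks, then stop pepsin in the filtrate by raising the pH to about 7.

Standard cell strainers, at 40 to 100 µm, are far too fine and will clog. A small stainless test sieve is better if you need a certified aperture, but washing it sixty times is slow. If the mesh won't arrive in time, a few identical kitchen strainers with measured openings will do.

Number and weigh the squares beforehand, so you can dry the residue on them at 60 °C to constant weight and calculate emptied solids by difference from the starting dry matter.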